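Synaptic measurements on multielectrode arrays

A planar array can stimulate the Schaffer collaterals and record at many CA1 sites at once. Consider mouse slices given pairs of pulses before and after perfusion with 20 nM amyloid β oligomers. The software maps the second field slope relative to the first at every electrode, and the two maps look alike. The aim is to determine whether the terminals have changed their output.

Every synaptic field response reflects both the glutamate released and the receptors available to detect it. Adding electrodes cannot separate the two, so an unchanged paired-pulse ratio (PPR) does not exclude altered release. Low oligomer doses can increase release, whereas higher doses can decrease it.

If the first pulse normally desensitizes AMPA receptors, oligomers that desensitize them in advance could push PPR upward and hide the fall expected from greater release. This explanation awaits replication, and laboratories differ on whether desensitization normally lowers PPR. Test your preparation as follows.

1. Image FM1-43 unloading or pHluorin responses under the same oligomer and vehicle exposures. This is the principal measurement because it does not rely on postsynaptic receptors.
2. For support, block desensitization with 100 µM cyclothiazide in both groups, matching solvent and duration. Run time-matched slices without it, since the drug can itself affect release and inhibition.
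3. Allow at least 10 minutes for stabilization, and inspect each channel for population spikes. Collect baseline pairs at several intervals, including 25 and 50 ms.
4. Add oligomers or vehicle with cyclothiazide still present, and record again after 30 minutes.
5. Calculate PPR as mean second slope divided by mean first slope. Summarize each slice and compare the changes between groups. A lower PPR with a larger first response supports increased release, and the reverse supports a decrease.
6. In separate slices, apply cyclothiazide after oligomers or vehicle. Estimate bias as ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change caused by cyclothiazide, and test this interaction directly. Masking predicts a positive value. If control PPR fails to rise, the explanation is unsupported in your system.

Where the array and imaging conflict, give imaging more weight. If only the original maps are available, report that a change in release remains possible.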